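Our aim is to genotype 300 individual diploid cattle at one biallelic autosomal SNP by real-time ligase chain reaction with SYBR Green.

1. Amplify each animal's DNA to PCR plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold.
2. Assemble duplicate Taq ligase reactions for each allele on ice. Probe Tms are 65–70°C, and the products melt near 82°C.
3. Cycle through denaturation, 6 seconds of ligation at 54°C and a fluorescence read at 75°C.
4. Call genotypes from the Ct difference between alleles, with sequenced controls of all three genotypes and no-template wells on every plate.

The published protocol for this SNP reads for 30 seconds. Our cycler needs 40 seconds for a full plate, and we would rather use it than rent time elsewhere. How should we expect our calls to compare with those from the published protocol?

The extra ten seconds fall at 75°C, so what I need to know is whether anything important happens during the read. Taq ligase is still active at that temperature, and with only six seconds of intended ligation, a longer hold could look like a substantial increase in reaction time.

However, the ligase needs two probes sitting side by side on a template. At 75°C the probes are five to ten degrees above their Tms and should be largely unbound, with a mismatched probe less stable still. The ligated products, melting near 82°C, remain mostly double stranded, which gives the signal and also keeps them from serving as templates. But a Tm is only a midpoint, and probes can still bind briefly above it. An active ligase could join a few of them on the wrong allele, and each false product would be amplified in later cycles. I should therefore allow that the longer read may bring background up earlier.

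Would that change a call? It could matter greatly if you were seeking a rare allele in pooled DNA, where the true signal sits just above background. Your samples are individual diploid cattle, so an allele makes up none, half or all of the template, and the PCR to plateau makes that template plentiful. Heterozygotes should still give two similar Cts, while homozygotes give one early Ct and one much later. That gap may narrow somewhat, but the three classes should stay well apart, and your sequenced controls show where they lie on every plate.

I expect essentially the same genotype calls as the published protocol. Go ahead on your own cycler with the 40 second read.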